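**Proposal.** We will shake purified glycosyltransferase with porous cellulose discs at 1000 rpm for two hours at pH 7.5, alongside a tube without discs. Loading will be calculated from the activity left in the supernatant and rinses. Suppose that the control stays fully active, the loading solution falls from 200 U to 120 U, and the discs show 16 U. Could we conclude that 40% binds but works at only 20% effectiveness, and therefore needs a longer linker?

**Review.** Both figures come from assigning an entire loss to one destination. Whenever something else contributes to such a total, the named part is inflated, especially if it is small. Calipers on a mouse's cheek, for example, enclose muscle along with a small tumor, and can report a sizeable growth where there is almost none.

Here the total is the missing 80 U, and the extra contribution would be enzyme that stops working without ever binding. If that accounts for half, yield is really 20% and effectiveness 40%. You would be redesigning the linker when poor binding is the larger problem.

Shaking with cellulose scaffolds can inactivate glycosyltransferase that stays dissolved, even when the scaffold-free control is perfectly stable, and a twofold error is realistic. Since your enzyme is pure, please base both figures on protein. Measure it before loading and in the supernatant plus rinses, blank with buffer shaken with discs, and check for precipitate. Report yield as protein removed over protein offered, and effectiveness as disc activity divided by the product of protein removed and starting specific activity.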